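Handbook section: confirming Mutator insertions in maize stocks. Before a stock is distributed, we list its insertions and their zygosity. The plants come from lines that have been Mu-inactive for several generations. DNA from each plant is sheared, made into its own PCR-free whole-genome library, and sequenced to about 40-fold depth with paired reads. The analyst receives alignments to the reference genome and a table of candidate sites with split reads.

Junction counts become unreliable when PCR from the transposon end amplifies each flank with a different efficiency. Such libraries call for accepting one-ended sites and relying on replication across pools. These libraries are unamplified and randomly sheared, so both junctions should appear at roughly the local depth for their allele. Apply the standard filters.

1. Require several split reads at each junction, because a real insertion in mappable sequence should supply both, whereas a chimeric fragment usually supplies one.
2. Check for the nine-base target duplication, which shows that the junctions belong to one Mu insertion.
3. Average the two junction counts to get J, and count reads spanning the empty site as R. Calculate J/(J + R). Averaging avoids counting the inserted allele twice.
4. Read fractions near one half as heterozygous and near one as homozygous, allowing for sampling noise, because counts here track template abundance.
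5. Withhold sites with very low fractions, which are probably artifacts.
6. Inspect candidates in repetitive sequence by hand, since poor alignment can still hide a flank.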